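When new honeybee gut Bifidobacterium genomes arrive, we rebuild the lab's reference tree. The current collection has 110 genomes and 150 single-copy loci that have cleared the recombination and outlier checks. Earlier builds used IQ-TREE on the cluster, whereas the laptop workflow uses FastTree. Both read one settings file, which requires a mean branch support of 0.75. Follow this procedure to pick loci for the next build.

One settings file is supplying the same threshold to two different programs. FastTree's SH-like values tend to exceed IQ-TREE's SH-aLRT values substantially, so the laptop may accept many loci that the cluster would reject.

1. Use `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` on either machine where possible. Builds take several times longer, but 0.75 keeps its meaning.
2. Calculate mean internal support with zeros counted, so that unresolved branches lower the score. Divide IQ-TREE means by 100.
3. Before using double-precision `FastTree -nt -gtr -gamma`, score about 50 representative loci both ways. Save a separate FastTree threshold that best recovers IQ-TREE's selections, expecting a higher number.
4. Try that threshold on fresh loci, as this calibration is unproven. Return to IQ-TREE if rankings diverge widely, because no threshold can repair the order.
5. Inspect the score histogram, since near-total retention can signal an inactive filter.
6. Build the reference in IQ-TREE with model selection and repeated independent searches. Log the scoring program, model, threshold and share retained so that builds can be compared.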